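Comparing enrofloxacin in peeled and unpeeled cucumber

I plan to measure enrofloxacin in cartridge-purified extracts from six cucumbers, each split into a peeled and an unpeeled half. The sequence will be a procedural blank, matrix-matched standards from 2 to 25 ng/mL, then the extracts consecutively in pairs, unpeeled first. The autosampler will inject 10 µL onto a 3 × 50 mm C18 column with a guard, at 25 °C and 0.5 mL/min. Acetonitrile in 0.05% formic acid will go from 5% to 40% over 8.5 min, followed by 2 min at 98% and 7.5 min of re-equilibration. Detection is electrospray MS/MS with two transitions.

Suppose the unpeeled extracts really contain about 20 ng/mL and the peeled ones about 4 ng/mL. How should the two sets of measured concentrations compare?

Every peeled extract follows its more concentrated unpeeled partner, so any enrofloxacin left in the injector or column would raise the low readings and narrow the difference. Fluoroquinolones can cling to metal surfaces and silanols, which makes it worth estimating how much.

Each unpeeled injection contains only 0.2 ng, and it is followed by an acidic gradient, 2 min at 98% acetonitrile and roughly 15 column volumes of re-equilibration. Carryover under such conditions is typically well below 1%. Even a full 1% would add just 0.2 ng/mL, turning 4 into 4.2 and the ratio from 5 to about 4.8, which is within ordinary measurement scatter. Bringing the ratio down to 4 would take 5% carryover, and nothing here suggests such a fault. With only a fivefold gap between neighbouring injections, the order is harmless.

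Both levels lie within your calibration range, so the unpeeled extracts should read about 20 ng/mL and the peeled ones about 4 ng/mL. That is roughly a fivefold difference, or 80% less in the peeled extracts.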